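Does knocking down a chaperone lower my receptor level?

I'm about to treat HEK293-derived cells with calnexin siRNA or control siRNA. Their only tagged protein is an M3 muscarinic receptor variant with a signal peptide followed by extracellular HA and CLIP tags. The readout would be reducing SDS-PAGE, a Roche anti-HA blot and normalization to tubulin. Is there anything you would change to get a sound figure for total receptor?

Change the primary antibody to NEB's anti-SNAP antiserum, which also recognizes CLIP. On denaturing blots of this construct from HEK293-derived cells, it shows both the predominant, mature, N-glycosylated receptor near 110 kDa and a weaker band running ahead of it. Roche anti-HA picks up only the weaker band, for reasons that remain unexplained, so it leaves out most of your receptor. If the knockdown shifted receptor between the two forms, the HA signal could move even with the total unchanged.

Heat the lysates at 60–65 °C in reducing sample buffer and include a lane of cells without the construct. Count only bands missing from that lane.

Next, run serial dilutions to see whether each receptor band responds linearly. If both do, subtract background and try (mature + immature) / tubulin as your estimate, provided tubulin is steady across treatments. If either does not, compare the siRNA groups by specific binding of about 15 nM [3H]QNB to membranes, and report that as binding-competent receptor.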